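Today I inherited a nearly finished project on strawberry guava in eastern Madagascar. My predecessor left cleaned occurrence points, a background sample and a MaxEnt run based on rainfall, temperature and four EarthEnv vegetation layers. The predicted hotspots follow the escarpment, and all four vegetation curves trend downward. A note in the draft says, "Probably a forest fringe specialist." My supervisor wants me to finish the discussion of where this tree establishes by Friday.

I should map how confidently each pixel is classified before keeping that sentence. EarthEnv pools several land cover maps, so a middling score can reflect either partial cover or competing labels. The escarpment is steep and often cloudy, just where labels might conflict and make guava seem averse to every vegetation type.

I'll download the remaining classes, set open water aside, and keep the highest score in each pixel as C. Then I'll lay that map against the hotspots and see whether C runs lower at occurrences than in the background sample. That comparison has to serve in place of a recognised threshold.

If it does run lower, "fringe specialist" goes. My discussion will say that suitability peaks where cover is uncertain, leaving mosaics, poorly fitting categories and wrong labels as open explanations. Fringes could still be right, but I'd need plot records or separate fine-scale imagery. Calculating heterogeneity from these same scores would be circular.

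I'll also rerun with just climate, then with canopy height replacing the classes, checking area and overlap as well as AUC. I won't assume the replacement is better.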